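If covering one spot on a protein defeats an antibody, must the antibody bind that spot? On the HIV BG505 envelope, a mutation that fills a hole in the sugar coat also defeats antibodies against the neighbouring C3/V4 site. Counting them all as hole-directed inflates one response and conceals another. Whenever an alteration reaches beyond its target, the target can be blamed for the entire effect.

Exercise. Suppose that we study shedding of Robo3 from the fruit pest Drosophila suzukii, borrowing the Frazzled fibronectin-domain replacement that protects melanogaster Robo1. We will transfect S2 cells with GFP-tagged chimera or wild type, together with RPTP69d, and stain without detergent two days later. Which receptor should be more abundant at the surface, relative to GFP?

Solution. Predicting that the chimera accumulates assumes that exchanging several domains affects shedding alone, but shared structure ties functions together. Shedding is our sugar hole, and RPTP69d binding is the overlooked neighbour. Because RPTP69d increases surface Robo3, the chimera may well be the scarcer one, inviting the false idea that shedding promotes surface delivery.

That expectation comes from melanogaster Robo3 and needs confirming in suzukii. In cultured cells, the swap removes detectable RPTP69d binding and the accompanying surface gain. It also leaves cleavage unchanged, which the antibody example couldn't have predicted, so extra controls alone won't make it a shedding mutant. Determine where the suzukii receptor is cut, by fragment sizing or mass spectrometry, and build short deletions or substitutions there. Screen them for a smaller cleaved fraction, less released ectodomain, and retained Slit and RPTP69d binding. Then do the staining both with and without RPTP69d, requiring the same increase as wild type.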